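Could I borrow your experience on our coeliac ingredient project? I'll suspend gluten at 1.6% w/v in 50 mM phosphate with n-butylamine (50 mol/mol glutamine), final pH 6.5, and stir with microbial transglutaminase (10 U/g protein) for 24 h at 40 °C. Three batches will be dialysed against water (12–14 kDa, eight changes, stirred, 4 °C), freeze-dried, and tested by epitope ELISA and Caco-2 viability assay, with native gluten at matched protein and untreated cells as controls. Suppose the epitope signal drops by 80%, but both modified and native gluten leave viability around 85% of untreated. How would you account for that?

I'd say you have masked most of the antibody's epitopes without adding detectable cytotoxicity. The two results are compatible, because the assays measure different things.

The enzyme couples butylamine to glutamines, and the ELISA antibody depends on glutamine-rich sequences, so an 80% fall makes sense. Coeliac injury, though, depends mainly on gluten peptides being deamidated by tissue transglutaminase and presented on HLA-DQ2 or DQ8 to T cells. A Caco-2 monoculture has no T cells, so removing those epitopes has little reason to improve its viability.

The shared 15% dip is most likely a mild, nonspecific effect of adding a poorly soluble protein preparation, such as particles settling on the cells, and it may not be far outside your plate variation. Could leftover butylamine be cancelling out a real benefit? You start with a lot, roughly 2 M, but it is small and water-soluble. Even a tenfold dilution at each of eight changes would nominally take it below micromolar levels, leaving a wide margin for imperfect exchange. I wouldn't pursue that explanation.

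I'd report reduced antibody recognition, with viability comparable to native gluten at the dose tested. To find out whether the ingredient is less immunogenic, digest both preparations, treat them with tissue transglutaminase, and compare interferon-gamma release or proliferation in gluten-specific T cells from coeliac donors.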